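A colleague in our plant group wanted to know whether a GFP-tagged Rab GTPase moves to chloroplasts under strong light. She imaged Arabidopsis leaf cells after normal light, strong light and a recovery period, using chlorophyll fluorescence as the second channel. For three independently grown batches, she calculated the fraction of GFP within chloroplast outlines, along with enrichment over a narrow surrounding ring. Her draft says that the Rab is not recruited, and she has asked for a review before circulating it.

Most people would start as she did, by measuring GFP within the chloroplast outline. However, Rabs travel on vesicles, which can gather just outside that outline. Overlap may then stay flat despite recruitment, and her ring ratio may fall because the arriving protein is counted as background. Repeating the experiment would reproduce the same error.

The most useful next step is to draw intensity profiles across chloroplasts under each light condition. If the signals peak together, overlap is adequate. If GFP peaks lie to one side in any condition, she should analyze all three as follows.

1. Apply median and top-hat filters, keeping the top-hat element larger than the objects of interest, and threshold each channel into a binary mask.
2. Move a square window over the image, counting chloroplast pixels (m), Rab pixels (p) and pixels belonging to either (u).
3. Give each window the score min(m/p, p/m) × (m + p)/(2u), or zero if a channel is missing. Identical masks score 1, while equal but separate patches still score 0.5.
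4. Average the nonzero scores and compare conditions using batch means.

She should choose the window on pilot controls, doubling from 4 pixels up to the cell width, and fix the size that separates them best before analyzing fresh images. Tuning it on the final comparison would exaggerate significance.

She should also vary the thresholds and count the discarded windows, since mask area affects the score. Chloroplasts move under strong light, so crowding needs checking too. She can compare puncta-to-chloroplast distances with those of puncta placed randomly in the same cytoplasmic region, excluding the vacuole.

Support for this index is limited to overexpressed proteins in one cell line, and direct distances may work equally well. A rise would not prove contact. Her draft can report no detectable relocalization only if proximity is also unchanged and the light treatment demonstrably worked.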